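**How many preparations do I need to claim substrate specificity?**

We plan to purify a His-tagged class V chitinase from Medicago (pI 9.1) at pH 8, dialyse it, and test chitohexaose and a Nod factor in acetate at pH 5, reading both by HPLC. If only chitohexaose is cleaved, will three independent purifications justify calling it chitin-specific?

**Best answer**

All three would judge two different activities under one inherited procedure. Whichever activity that procedure suits less will be underrated, and replication repeats the bias. Lung researchers meet this when they culture stem-cell-derived and primary cells identically: the support cells that the primary ones need make the derived ones lose their identity.

Your vulnerable activity is Nod factor cleavage. A chitinase handled your way can digest chitin oligomers while falsely appearing inactive on Nod factors. This is known for just one enzyme, and the responsible step is unidentified, so change extraction, handling and assay together.

Extract cold at pH 7.5. Immediately mix the nickel eluate with an equal volume of glycerol and bring it to pH 7.0. Skip dialysis, letting strong dilution into the assay deal with the imidazole. Test fresh enzyme in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C beside an empty-vector preparation, and spend your three purifications on that version.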